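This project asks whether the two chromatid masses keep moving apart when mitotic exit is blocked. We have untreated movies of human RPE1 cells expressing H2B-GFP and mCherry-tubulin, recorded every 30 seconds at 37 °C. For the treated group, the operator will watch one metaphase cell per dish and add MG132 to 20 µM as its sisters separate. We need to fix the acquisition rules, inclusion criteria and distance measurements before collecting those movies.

Addition at separation fails when the drug takes longer to act than the cell takes to destroy its remaining cyclin B. That happens in Drosophila S2 cells, where one must dose many marked metaphases and retain those entering anaphase about 30–60 minutes later. Our cells are RPE1, in which 20 µM MG132 acts quickly enough when given at onset or 1–2 minutes before. We will therefore dose individual cells at onset, as proposed.

1. The operator will have warmed drug solution ready before choosing a cell and will watch closely, because addition even 1–2 minutes after onset is too late.
2. At the first sign of separation, MG132 will be mixed in to a final 20 µM and left there. Both onset and addition times will be logged, and late additions will be excluded.
3. Recording will continue for at least an hour with the settings used for untreated cells.
4. A cell will count as arrested if its chromatids remain separated and condensed, without nuclear reformation, long after controls have exited. Classification will use the complete movie, since an arrested cell may later resemble a metaphase.
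5. In a few additional arrested cells, we will apply 10 µM RO-3306 after 30–60 minutes. Almost immediate exit will support dependence on Cdk1 activity.
6. We will measure the distance between the centres of the two chromatid masses in every frame, with onset as time zero. Each trace will end when the cell begins to reorganise, including when either mass starts forming its own spindle.
7. We will compare separation speed and maximum distance with untreated anaphases over matching intervals, using one value per cell for each measure.

The report will give the numbers of cells dosed, excluded and arrested. Conclusions will refer to an anaphase-like state with persistent Cdk1 activity, which may differ from normal anaphase.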